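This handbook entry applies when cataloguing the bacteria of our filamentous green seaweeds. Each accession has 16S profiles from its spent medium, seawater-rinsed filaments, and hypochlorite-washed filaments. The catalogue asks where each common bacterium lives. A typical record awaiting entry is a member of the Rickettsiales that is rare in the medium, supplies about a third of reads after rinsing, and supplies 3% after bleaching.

Rickettsiales are nearly all intracellular, which makes a surface label doubtful despite the drop.

1. Enter "closely associated, location unresolved" with both percentages. Surface bacteria decline after bleaching, but internal ones can too, possibly through DNA damage or loss of an abundant extracellular stage.
2. Do not calculate a percentage inside. Evidence on this effect is thin, and no correction exists.
3. Assign a location only after taxon-specific fluorescence in situ hybridization with an antisense control, because orthogonal confocal views can separate internal from wall-bound bacteria.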